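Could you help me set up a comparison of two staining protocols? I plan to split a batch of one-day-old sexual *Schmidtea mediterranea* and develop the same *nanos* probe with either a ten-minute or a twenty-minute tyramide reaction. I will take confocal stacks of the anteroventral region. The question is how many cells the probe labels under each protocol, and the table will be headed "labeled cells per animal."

The natural first move is to count every *nanos*-labeled cell, and here that is correct. A *piwi-1* costain matters when these cells are reported as female germ cells, because about 60% lack detectable *piwi-1* at this age and are probably something else. Your table makes no claim about identity, so every labeled cell belongs in it.

Assign the hatchlings randomly, keep the imaging settings, region boundaries and scoring threshold constant, and count blind to protocol. Then compare total labeled cells per animal between the two reaction times.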